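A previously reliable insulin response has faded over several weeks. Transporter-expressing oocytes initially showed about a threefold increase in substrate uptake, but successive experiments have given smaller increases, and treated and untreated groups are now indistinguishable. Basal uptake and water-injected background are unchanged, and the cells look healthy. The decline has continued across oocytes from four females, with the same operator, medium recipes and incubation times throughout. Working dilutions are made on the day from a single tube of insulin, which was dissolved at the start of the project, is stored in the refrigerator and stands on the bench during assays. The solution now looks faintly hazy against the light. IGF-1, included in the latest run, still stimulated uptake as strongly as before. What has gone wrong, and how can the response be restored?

The insulin stock has almost certainly deteriorated, most likely by aggregation. Weeks in solution with repeated warming and handling encourage fibrils, which seed further aggregation, explaining both the haze and the progressive loss of activity. Microbial growth could also cloud and degrade it, but the remedy is the same. The intact IGF-1 response shows that the oocytes' signalling and the transporter's regulation still work.

Discard the tube, since filtering or adding more won't give you a reliable dose, and replace it as follows.

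- Dissolve fresh powder at 1 to 2 mg/mL in 10 mM HCl without vortexing, or buy a ready-made sterile solution.
- Freeze homemade stock in single-use, low-binding tubes at −20 °C or below. Store commercial solution as labelled.
- Dilute just before use into medium containing 0.1% BSA to limit adsorption, check the pH and match the vehicle in controls.

On the next run, compare vehicle, fresh insulin at your usual dose and IGF-1 in oocytes from one female. A return to about threefold stimulation confirms the diagnosis. If only IGF-1 works, check the new stock's concentration and run 10 nM to 1 µM insulin from another lot, using IGF-1 meanwhile where it suits the question.

Flag the experiments from the declining period and repeat any that matter, because the active dose in them is unknown.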